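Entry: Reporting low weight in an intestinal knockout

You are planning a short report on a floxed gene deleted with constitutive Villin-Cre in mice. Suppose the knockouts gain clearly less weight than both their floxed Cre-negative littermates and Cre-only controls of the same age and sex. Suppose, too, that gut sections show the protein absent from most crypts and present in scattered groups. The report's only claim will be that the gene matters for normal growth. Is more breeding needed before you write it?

No, the existing animals support that claim.

Incomplete deletion causes trouble when a knockout looks healthy and someone concludes that the gene is unnecessary. The known case is Lsd1 in the mouse intestinal epithelium. Removing it completely with Villin-Cre JAX 021504 leads to poor weight gain and usually diarrhea, but a line that spares patches can give mice that seem well. The spared crypts probably compensate, though other differences between the animals or their housing could explain it. Labs do not all get the same result, so anyone facing a healthy mosaic should check their driver beside one that staining shows deletes fully, following weight and stool from 2 to 12 weeks with littermate controls.

Here the knockouts already have a clear deficit. There is no negative result for the remaining positive crypts to explain. The floxed littermates account for the floxed allele without recombination, and the Cre-only mice account for effects of the driver itself. Losing the gene from part of the epithelium is enough to impair growth, which is all that your claim requires.

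Write it up in the ordinary way:

1. Name the Cre line by stock number or allele, and give the genetic background.
2. Plot weight against age for all three groups, matching for sex and stating the number of animals and litters.
3. Estimate the difference between the knockouts and each control group, allowing for repeated weighing of the same mice.
4. Show the stained sections beside Cre-negative tissue, and describe the deletion as mosaic.
5. Present the size of the deficit as the effect in these mosaic mice, without equating it to the effect of complete loss.

Go ahead with the report, and state that the gene contributes to normal growth.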